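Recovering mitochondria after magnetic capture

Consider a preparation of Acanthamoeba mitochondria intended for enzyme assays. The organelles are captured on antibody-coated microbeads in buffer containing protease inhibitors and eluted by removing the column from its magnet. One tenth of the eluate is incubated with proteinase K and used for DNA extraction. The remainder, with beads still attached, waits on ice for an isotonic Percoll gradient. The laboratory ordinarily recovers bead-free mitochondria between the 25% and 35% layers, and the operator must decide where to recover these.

The choice depends on the history of the material actually loaded. When intact mitochondria are digested with proteinase K ahead of a gradient, they can settle a step deeper, at 35%/50%. The proposed explanation, which has not been tested directly, is that they shed adhering light membranes. Here the only digested material went to DNA extraction. The portion on ice has received no protease, and microbeads do not alter which interface it reaches. The customary 25%/35% position is therefore correct.

1. Combine equal volumes of stock Percoll and double-strength buffer to give 50% Percoll in 0.28 M sucrose. Prepare the 35% and 25% solutions from this with isotonic buffer.
2. Place 2 mL of the 50% solution in a centrifuge tube. Overlay it with 2 mL of 35% and then 4 mL of 25%, keeping the boundaries sharp.
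3. Apply the chilled eluate gently to the top. The beads can remain attached.
4. Centrifuge in a swinging-bucket rotor at about 42,000 g for 60 minutes at 4 °C.
5. Find the main band between the 25% and 35% layers, and remove about 2 mL with a needle through the tube wall. Entering from the side avoids the lighter material above.
6. Mix this fraction with 12 mL of isotonic buffer and sediment it at 15,000 g for 10 minutes. Resuspend the pellet gently.
7. Assess mitochondrial and contaminant markers as for any preparation, and check membrane integrity if the assays require intact organelles.

No additional gradient or change of collection point is needed. Once it passes these routine checks, the preparation is ready for the enzyme measurements.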